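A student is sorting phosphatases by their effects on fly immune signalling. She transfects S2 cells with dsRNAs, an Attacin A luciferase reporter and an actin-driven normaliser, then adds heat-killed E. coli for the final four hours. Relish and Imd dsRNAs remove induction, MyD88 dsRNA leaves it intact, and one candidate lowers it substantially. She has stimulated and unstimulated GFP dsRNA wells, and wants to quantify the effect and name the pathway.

Normalise to the stimulated GFP wells and treat the phosphatase as a candidate positive regulator of the Imd response. This follows from how the light is produced.

Reporter light is proportional to the amount of transfected material, N, times promoter activity, A. Normaliser light is proportional to N alone. Their ratio, R, therefore cancels N and equals kA, where k is shared across the plate. Dividing by the reference cancels k:

Percent activity = 100 × R(knockdown) / R(stimulated GFP).

The unstimulated wells show where complete loss of induction falls on this scale.

What a fall in A means depends on which inputs feed the promoter. When Spätzle drives a Drosomycin reporter in S2 cells, Toll output can require Relish together with Dorsal, so only upstream knockdowns distinguish the pathways. Findings on that vary among labs, and anyone using that assay should check their own stock.

Here, E. coli drives Attacin A, which runs through PGRP-LC, Imd and Relish. Her Imd and MyD88 wells agree with that route. Relish is thus a sound blocking control, and the ordinary interpretation stands.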